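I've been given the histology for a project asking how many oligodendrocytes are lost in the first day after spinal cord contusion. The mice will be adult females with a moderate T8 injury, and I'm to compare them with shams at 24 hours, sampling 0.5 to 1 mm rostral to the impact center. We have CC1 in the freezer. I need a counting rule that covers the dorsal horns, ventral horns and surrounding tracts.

The natural first move is to set a threshold on shams and count every CC1-positive cell. That would understate the loss, because grey matter neurons at this time and distance also give a signal. Shams don't show it, so they can't validate my rule.

Instead I'll outline the tracts and horns separately. In the tracts I'll use CC1 with a no-primary control from injured cord, an approach already in use, if never formally compared with others.

For the horns, I'll examine CC1 beside rabbit NeuN in both groups, using large bodies and pale nuclei to catch neurons that have lost NeuN. Then I'll try demanding a SOX10-positive nucleus, with a goat antibody, which ought to keep neurons out.

The next section in each series gets identical secondaries and exposure but no CC1. If it isn't blank, my double-positive cells could include precursors, so I'll call them lineage cells while I exclude autofluorescence, try an IgG block and recheck.

Where identity stays unconfirmed, I'll mark the horn cells as unresolved, perhaps neurons, and report loss for the tracts only.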